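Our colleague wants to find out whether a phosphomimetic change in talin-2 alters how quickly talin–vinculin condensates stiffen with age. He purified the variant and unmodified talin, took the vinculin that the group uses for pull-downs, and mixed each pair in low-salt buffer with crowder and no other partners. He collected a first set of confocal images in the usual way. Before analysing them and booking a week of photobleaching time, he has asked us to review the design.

The usual approach is to borrow a vinculin that works in binding assays, typically N773A/E775A, and its flaw is that binding does not guarantee condensation. That mutant weakens one of two head–tail contacts. The remaining contact keeps it too closed to network autoinhibited talin. His reference sample would then contain essentially no droplets, leaving no ageing rate against which to compare the variant.

I recommend the following revisions, of which the first is decisive.

1. Check the construct, and use full-length human vinculin containing K944Q/R945Q/K1061Q as well as N773A/E775A. Switching to the D1 talin-binding fragment will not help, as it does not produce droplets either.
2. Confirm that both talin-2 preparations have intact dimerisation domains.
3. Premix each talin with the new vinculin. Dilute into 10 mM imidazole, pH 7.5, with 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT, 0.25% methylcellulose (4000 cP) and an oxygen scavenger. Account for salt carried in with the stocks and match it between samples, or a salt effect could pass for a mutation effect.
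4. Titrate both pairs, initially from 1 to 6 µM equimolar protein. Use total droplet volume after one hour at room temperature to select a shared concentration, and confirm that the droplets are spherical and fuse.
5. Include wild-type vinculin and the fivefold mutant with A50I, which blocks talin binding. Neither should condense unmodified talin. Deleting talin's dimerisation domain should strongly reduce condensation.
6. Bleach equally sized regions at several matched times after mixing, and plot recovery half-time against age for each talin. Recovery normally slows as droplets mature, so unequal ages would mislead him.

His report should describe changes in molecular mobility, since bleaching does not measure stiffness directly. It should also say that the two-contact requirement comes from low-salt, crowded reconstitutions and may not hold in cells.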